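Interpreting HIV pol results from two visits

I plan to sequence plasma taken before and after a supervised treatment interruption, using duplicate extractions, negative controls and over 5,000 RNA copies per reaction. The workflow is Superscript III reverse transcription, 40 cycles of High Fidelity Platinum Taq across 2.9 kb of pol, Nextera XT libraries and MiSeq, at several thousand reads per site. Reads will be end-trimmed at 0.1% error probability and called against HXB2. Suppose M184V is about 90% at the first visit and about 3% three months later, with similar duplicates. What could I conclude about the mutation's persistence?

You could conclude that M184V persisted in plasma virus at three months as a minority variant, having fallen from about 90% to about 3%.

The main question for a low-frequency call is whether the workflow could have created it. M184V usually arises from a single A-to-G change, which reverse transcription and PCR can introduce. However, with these enzymes and quality-trimmed reads, the combined background at a given site should be roughly a few tenths of a percent or less, around tenfold below your result. With over 5,000 input copies, 3% represents roughly 150 or more mutant RNA molecules. Even allowing for incomplete conversion to full-length cDNA, one early copying error is very unlikely to reach that share, let alone do so in both extractions. Several thousand reads would supply on the order of a hundred supporting the variant, and clean negative controls would argue against contamination.

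The decline also makes biological sense. M184V confers resistance to lamivudine and emtricitabine but reduces replicative fitness, so virus with wild-type methionine at that position tends to outgrow it once treatment stops.

Two visits cannot tell you whether the frequency has levelled off or is still falling. At 3%, though, the mutation would be missed by routine Sanger genotyping, which needs roughly 15–20%, and it could be rapidly reselected by either drug. It should still count in the patient's resistance history when treatment is chosen.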